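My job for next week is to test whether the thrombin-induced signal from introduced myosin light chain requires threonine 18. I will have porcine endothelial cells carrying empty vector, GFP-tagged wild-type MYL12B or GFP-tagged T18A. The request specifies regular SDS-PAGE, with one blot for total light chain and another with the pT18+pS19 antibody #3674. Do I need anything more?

Normally I would take the antibody at its label, which goes wrong with S19A: #3674 detects that mutant on blots with only T18 phosphorylated. That would call for counting phosphates on a Phos-tag gel.

But my only mutant is T18A, and its remaining S19 phosphate gives no #3674 band. I just need to confirm comparable expression, locate endogenous light chain in the vector lane and compare the tagged bands. A wild-type signal that is lost in T18A will mean that it requires T18. I will use regular gels as requested.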